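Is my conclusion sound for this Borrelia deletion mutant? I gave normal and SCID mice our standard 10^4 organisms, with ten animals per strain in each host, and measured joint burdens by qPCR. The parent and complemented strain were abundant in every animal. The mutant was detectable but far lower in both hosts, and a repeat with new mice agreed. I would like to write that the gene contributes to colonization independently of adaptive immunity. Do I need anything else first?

You can write that with the data you have.

Extra work is needed when a mutant matches its parent in immunodeficient mice at a dose borrowed from normal mice. Such a host can let a weak strain catch up, so you would try lower doses before crediting the gene with immune evasion. Your mutant, however, is already far below its parent in SCID mice at the standard dose. The defect is plainly visible, and a dose series would use more animals without being necessary for your claim.

Go ahead with the ordinary analysis. Compare log10 burdens among the three strains in SCID mice, accounting for the two experimental runs. Report the parent-minus-mutant difference with its confidence interval, plus the dose and sampling day. Show the complemented strain alongside, because it ties the defect to your gene.

Keep the wording to what you have shown. The gene might also help against adaptive responses, which you can examine through the strain-by-host interaction since both hosts received the same dose. These burdens do not distinguish attachment from resistance to innate defenses.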